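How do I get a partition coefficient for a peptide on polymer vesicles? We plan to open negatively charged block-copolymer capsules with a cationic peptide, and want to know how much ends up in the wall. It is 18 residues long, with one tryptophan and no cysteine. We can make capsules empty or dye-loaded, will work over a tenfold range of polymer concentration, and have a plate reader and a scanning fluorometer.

Best answer: The tempting route is to find equally effective doses at several capsule concentrations and fit a line. That works backwards from performance to occupancy. Whenever performance requires further events after attachment, the fitted affinity may partly describe those events, and linearity won't warn you.

Your dye has to cross a disrupted wall. In lipid vesicles, release can give an apparent coefficient several times that from tryptophan fluorescence, possibly because it records irreversible escape while the spectrum counts peptides by their surroundings. Evidence is limited even for lipids, so with polymers this is a suspicion. If it holds, you would overestimate wall loading and overlook peptide left in solution.

You can settle it by measuring the free peptide with empty capsules. First check that they shift its emission to shorter wavelengths, as the method depends on that. Match the buffer, temperature and timing of your release experiments, excite at 280 nm, and subtract capsule-only spectra.

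Fit a known concentration of peptide alone with a log-normal band, usually near 355 nm. Fit each mixture with that band, changing only its height, plus a second, freely adjustable one. The first band's height relative to the reference gives free peptide, F. Then K = (P − F)W/(LF), where P, L and W are total peptide, polymer and water concentrations. Cover your working ranges of both peptide and polymer and interpolate, since in lipid membranes K can go up and down along either axis.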